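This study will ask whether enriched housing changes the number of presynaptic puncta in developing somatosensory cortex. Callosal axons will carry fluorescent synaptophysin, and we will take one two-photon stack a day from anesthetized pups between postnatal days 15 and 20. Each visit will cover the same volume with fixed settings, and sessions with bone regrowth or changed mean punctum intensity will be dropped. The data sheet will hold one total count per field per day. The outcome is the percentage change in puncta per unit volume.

The usual approach is to compare daily stacks, and its flaw appears when that comparison identifies individual puncta by their positions. In callosal axons at this age, some puncta move, split or merge within minutes. One that travels beyond the matching radius is scored as both lost and gained, which can inflate turnover.

Our outcome uses only the total in each volume. A punctum that relocates within the field contributes one to the count on both days, so the standard density analysis is appropriate.

For each session, we will calculate D = count/volume. We will average days 15 to 17 to obtain D₁ and days 18 to 20 to obtain D₂, then calculate percentage change as 100 × (D₂ − D₁)/D₁. Each field will be plotted before pooling, since fields in one mouse can follow different courses.

We will collect the daily stacks as scheduled, compare the two housing groups, and report the result as the effect of enrichment on net punctum density.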